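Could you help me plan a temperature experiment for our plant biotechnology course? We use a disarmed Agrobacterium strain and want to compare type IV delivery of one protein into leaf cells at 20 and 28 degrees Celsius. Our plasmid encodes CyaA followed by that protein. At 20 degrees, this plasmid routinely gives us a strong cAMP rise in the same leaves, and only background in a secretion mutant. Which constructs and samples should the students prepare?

Your existing fusion is the only test construct they need. I would ask for CyaA at each end in turn if this were an untested protein, because a well-expressed fusion can be undeliverable in one arrangement, and related proteins are unreliable guides. Your routine results already validate this arrangement for this very protein.

At each temperature, have the students infiltrate leaves with matched densities of the secretion-competent strain and the mutant, both carrying your plasmid. Include untreated leaves and bacteria expressing CyaA alone, so that each temperature has its own background. Your usual 20-degree condition serves as the positive control.

Use several independent plants, harvest at the same time after infiltration, and normalise cAMP to total leaf protein. Check fusion abundance and bacterial numbers too, since temperature could alter either. It can also affect cyclase activity, so interpret small differences cautiously.

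Then compare the secretion-dependent signals as usual. If the warmer leaves read at background while the cooler ones respond, report that delivery was not detected at 28 degrees at that sampling time.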